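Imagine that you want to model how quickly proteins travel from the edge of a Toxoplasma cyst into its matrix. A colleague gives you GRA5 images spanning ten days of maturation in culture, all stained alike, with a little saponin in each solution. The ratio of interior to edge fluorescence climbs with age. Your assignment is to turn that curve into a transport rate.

Your rate might describe only the staining. As cysts age, their response to detergent changes, and even 0.01% saponin left in the buffers can extract GRA5 from the edge. The ratio then rises without any transport.

Before fitting anything, stain new coverslips using one 10-minute exposure to 0.01% saponin, with no detergent afterward. If old cysts keep their rims, distrust the original curve. You'll also need more strongly permeabilized partners at each age, because that short exposure won't let Dolichos lectin mark the wall on days one through three.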